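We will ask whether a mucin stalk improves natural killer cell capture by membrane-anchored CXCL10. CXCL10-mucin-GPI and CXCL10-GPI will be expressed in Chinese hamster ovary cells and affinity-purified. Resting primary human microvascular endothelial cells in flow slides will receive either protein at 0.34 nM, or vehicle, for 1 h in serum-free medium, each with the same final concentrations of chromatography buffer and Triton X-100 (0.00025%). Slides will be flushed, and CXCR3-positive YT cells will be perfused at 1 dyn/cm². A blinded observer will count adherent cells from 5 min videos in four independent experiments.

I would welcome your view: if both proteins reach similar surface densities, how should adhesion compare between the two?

The Triton X-100 draws attention because detergent could injure or activate the endothelium and so alter adhesion. However, 0.00025% is about 4 µM, roughly sixtyfold below its critical micelle concentration and well below lytic levels. It is also identical in all three arms and is flushed out before perfusion, so it should not distort the comparison.

At similar surface densities, CXCL10-mucin-GPI should capture more YT cells than CXCL10-GPI. A heavily glycosylated stalk is stiff and extended, lifting the chemokine some tens of nanometres from the membrane, much as in native fractalkine. CXCR3 on a passing cell can then reach it during a brief contact, favouring tethering and integrin-dependent arrest. Without the stalk, the chemokine lies deep within the glycocalyx and is less accessible.

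Resting endothelium should give low background adhesion, and 1 dyn/cm² is gentle enough to permit capture. The expected order is therefore the mucin fusion highest, with the stalkless protein at or modestly above vehicle. The size of that advantage will come from the counts, compared within each of the four experiments.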